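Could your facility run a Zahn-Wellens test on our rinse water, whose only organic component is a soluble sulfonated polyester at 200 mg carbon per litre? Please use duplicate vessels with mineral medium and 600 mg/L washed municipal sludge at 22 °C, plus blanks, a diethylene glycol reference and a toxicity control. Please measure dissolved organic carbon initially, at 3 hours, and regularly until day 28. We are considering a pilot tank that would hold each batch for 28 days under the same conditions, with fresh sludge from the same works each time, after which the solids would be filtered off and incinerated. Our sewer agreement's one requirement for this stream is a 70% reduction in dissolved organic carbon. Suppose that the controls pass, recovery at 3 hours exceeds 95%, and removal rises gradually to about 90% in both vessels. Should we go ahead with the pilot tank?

A fall in dissolved organic carbon does not by itself show that a polymer has been biodegraded. Material that sticks to sludge or precipitates is removed when the sample is filtered, and so scores exactly like material converted to carbon dioxide. Recovery above 95% at 3 hours excludes substantial rapid adsorption, and the gradual rise is consistent with biological breakdown. It does not exclude slow uptake onto the solids, however, so some of the 90% could be intact or partly hydrolyzed polyester.

Would that change the outcome of this process? The agreement requires only a reduction in dissolved carbon, and the solids are to be filtered off and burned. Any polymer held on them leaves the water just as it does in the test, with no later chance of release from land-spread sludge. Adsorption could fail in a plant that reused its sludge until the binding capacity was exhausted, but each batch here receives a fresh charge. Measuring carbon dioxide would clarify the mechanism without altering the decision.

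The other ways a bench result might flatter the tank are small. A sulfonated polyester will not evaporate, and the passing controls show active sludge without appreciable inhibition. Any time needed for adaptation is already included, since both test and tank start with fresh sludge and run for 28 days under the same conditions. The test result is corrected for carbon released by the sludge, which the actual discharge will contain. However, 90% removal leaves about 20 mg per litre against an allowance of 60, and washed sludge at this loading is unlikely to fill that gap.

Agreement between two vessels says little about seasonal changes in the sludge or about mixing at larger scale, so consistent compliance is likely rather than proven. Those are the questions a pilot exists to answer, and a margin of twenty percentage points is good reason to ask them there. The test should be run as requested, and on the stated results the pilot tank should go ahead.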